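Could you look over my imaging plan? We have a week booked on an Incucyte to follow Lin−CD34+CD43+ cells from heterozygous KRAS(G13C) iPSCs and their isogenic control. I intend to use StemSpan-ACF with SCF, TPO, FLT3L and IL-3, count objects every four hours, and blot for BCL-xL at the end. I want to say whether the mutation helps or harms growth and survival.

A lower mutant curve from that run would tempt you to call the mutation harmful to growth in general. These progenitors yield fewer cells than wild type when given IL-3, but in SCF and FLT3L alone they cycle more and die less. The blot would mislead you too, because surviving mutants have more BCL-xL even in rich medium, where the population survives no better.

Keep your planned wells and add two sets for each genotype. Give one SCF and FLT3L at 50 ng/ml each, and the other the same plus 10 ng/ml IL-3. Expect poorer viability and more scatter in the lean wells, where dead cells could inflate object counts. After the last scan, harvest for bead-based viable counts and Annexin V/7-AAD, and pulse sister wells with EdU.

Not every lab gets the same result, so check your lines in three separate differentiations, looking for a mutant lead that becomes a deficit with IL-3. Give each medium its own panel showing what you measured, and base the survival claim on the death stain.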